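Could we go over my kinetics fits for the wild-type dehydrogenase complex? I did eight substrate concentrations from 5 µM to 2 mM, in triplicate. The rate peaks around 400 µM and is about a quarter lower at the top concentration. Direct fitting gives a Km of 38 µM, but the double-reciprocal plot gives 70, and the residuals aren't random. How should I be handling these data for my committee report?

This looks like substrate inhibition, which is common in dehydrogenases, and I wouldn't report either Km. Both come from a model that cannot turn downward, hence the patterned residuals. The direct fit tends to underestimate Vmax and Km, while the reciprocal plot gives too much weight to your slowest, least precise rates.

Refit the untransformed data by nonlinear regression to v = Vmax[S]/(Km + [S] + [S]²/Ki), using the individual replicates. Start with Km at 60 µM, Ki at 3 mM and Vmax at 1.3 times your peak rate. If scatter grows in proportion to rate, use relative weighting. Check that the residuals lose their pattern and that the predicted peak, the square root of Km times Ki, falls near 400 µM. An extra sum-of-squares F test will give you a formal comparison with the simple model.

Before attributing the decline to the enzyme, check that the substrate stock doesn't shift the assay pH at 2 mM, that the early traces are linear, and that total absorbance stays within your instrument's range. Match any solvent or salt carried in with the substrate. If you use NAD or NADH, repeat the top points with more cofactor, since relief would suggest that substrate is competing with it.

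Ki will probably be loosely determined because it lies around or beyond your highest concentration. If you have an afternoon, repeat the series with added points at 1, 4 and 8 mM, solubility permitting. Should the rate level off above zero, try a partial inhibition model. Without more data, simply label Ki as approximate.

For the committee, show all points and the fitted curve on a logarithmic substrate axis, with residuals for both models underneath, and leave out the reciprocal plot. Report apparent Km, Vmax and Ki with 95% confidence intervals, give the fixed cofactor concentration, and state whether the triplicates were technical or from separate preps.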